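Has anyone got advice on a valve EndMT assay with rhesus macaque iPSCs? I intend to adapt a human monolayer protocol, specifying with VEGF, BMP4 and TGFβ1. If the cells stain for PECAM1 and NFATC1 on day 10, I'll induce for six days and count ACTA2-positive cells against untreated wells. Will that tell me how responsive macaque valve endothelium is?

Your final count combines induced transition with whatever happens spontaneously. Human iPSC monolayers specified that way can pass day-10 staining, then turn mesenchymal untreated by day 16, although labs' results differ. Assume macaque cells share the risk.

The human default is Wnt3a/BMP4, then FGF2/BMP4, then 100 ng/mL VEGF alone, all in E6, with controls remaining in that last medium. Its transfer to macaque is unsettled, so pilot it beside yours. Stain untreated wells for your three markers on both days. Keep your recipe if they hold, and otherwise adopt VEGF alone once its yield and stability suffice.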